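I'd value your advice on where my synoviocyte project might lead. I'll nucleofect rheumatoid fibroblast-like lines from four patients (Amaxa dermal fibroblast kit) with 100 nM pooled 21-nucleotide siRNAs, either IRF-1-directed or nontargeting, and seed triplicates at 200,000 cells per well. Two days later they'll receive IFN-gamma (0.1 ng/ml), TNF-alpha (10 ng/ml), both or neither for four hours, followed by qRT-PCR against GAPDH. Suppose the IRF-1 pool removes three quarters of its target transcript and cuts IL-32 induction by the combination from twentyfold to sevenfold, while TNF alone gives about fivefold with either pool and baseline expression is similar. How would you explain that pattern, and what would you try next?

Let's put the numbers up first. With control siRNA, adding IFN-gamma takes us from fivefold to twentyfold, whereas after knockdown it takes us from fivefold to sevenfold. The increment falls from fifteen to two, while the TNF response stays put.

Could we simply have injured the cells? The pulse and time in nucleofection solution do kill some synoviocytes, but both pools get that treatment and two days to recover. Toxicity would have to remove about two thirds of IL-32 relative to GAPDH in the combination wells alone, within four hours, while sparing baseline and TNF induction. That is implausible.

What else might the RNA do? At 100 nM it can stimulate innate sensors and prime cells through type I interferon. However, 21-nucleotide duplexes are generally weak triggers in fibroblasts, and substantially unequal priming should also shift baseline or TNF-induced IL-32. Sequence-specific off-target silencing is harder to exclude with a nontargeting pool, but it would have to hit the IFN-gamma arm selectively. That is less likely than an effect of the IFN-responsive factor we know we have depleted.

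Our best reading is that IRF-1 mediates most of the IFN-gamma enhancement of IL-32, while TNF alone needs little of it. Probably IFN-gamma induces IRF-1 through STAT1, and IRF-1 then cooperates with TNF-activated NF-kappaB. The small remainder fits incomplete knockdown, and we can call the interaction more than additive if IFN-gamma alone gives well under sixteenfold.

Next we would confirm loss of IRF-1 protein after stimulation, reproduce the effect with two individual siRNAs at lower doses or a resistant rescue construct, and check that STAT1 phosphorylation is intact. Then we would test direct action with IRF-1 and p65 ChIP at IL32 and a promoter reporter with candidate IRF sites mutated. We should measure IL-32 protein in lysates, since much of it stays inside cells.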